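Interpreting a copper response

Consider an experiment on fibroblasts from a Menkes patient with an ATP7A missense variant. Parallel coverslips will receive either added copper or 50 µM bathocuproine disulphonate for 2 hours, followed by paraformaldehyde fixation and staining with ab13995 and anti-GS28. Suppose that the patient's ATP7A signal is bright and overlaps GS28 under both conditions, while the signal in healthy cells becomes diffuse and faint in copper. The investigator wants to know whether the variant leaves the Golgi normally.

This pattern indicates that the variant is trapped in the Golgi, and it can be read directly from the images.

ATP7A staining becomes unreliable as a guide when a missense line shows no convincing signal. Some such lines contain normal amounts of protein, and so they must be blotted before anyone calls them null. Here the patient's protein is bright under both conditions. The conclusion rests on where a visible signal lies, which is a question that staining is well suited to answer, and no Western blot is needed.

The analysis follows the usual course. First, use the chelated cells to establish the starting position of ATP7A relative to GS28. Next, examine the healthy cells in copper. Their diffuse, faint signal is the expected wild-type response and shows that the treatment worked. Finally, compare the patient's cells in copper, where the signal has stayed with the Golgi marker.

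Present the paired images at matched settings, and report that the variant remains in the Golgi during copper loading.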